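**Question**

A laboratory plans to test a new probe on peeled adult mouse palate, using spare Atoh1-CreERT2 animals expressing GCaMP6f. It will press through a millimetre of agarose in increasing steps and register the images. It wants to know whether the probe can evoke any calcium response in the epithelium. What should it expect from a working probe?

**Model answer**

A marker is being used beyond its original tissue, where other populations may share it. Eagle staining in the fly embryo's thorax, for example, includes an extra stem cell that is easily confused with a known one. Here, most labelled cells may be non-Merkel cells, which also respond to compression.

That misleads only when a response is attributed to a cell type. A claim about Merkel cells would call for VGLUT3-Cre, keratin 8 validation and single-cell analysis. This question concerns any epithelial response, so either population answers it.

The laboratory should proceed unchanged, expect calcium rises in some labelled regions, and report them as epithelial responses to the probe.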